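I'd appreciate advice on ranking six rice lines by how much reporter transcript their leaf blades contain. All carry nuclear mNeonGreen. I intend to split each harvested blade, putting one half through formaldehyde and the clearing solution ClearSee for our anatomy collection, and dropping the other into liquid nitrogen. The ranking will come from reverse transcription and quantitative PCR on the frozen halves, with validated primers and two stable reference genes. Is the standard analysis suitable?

Yes, it is. There would be trouble if you ranked the cleared halves by brightness, because nuclear mNeonGreen is barely detectable in the inner photosynthetic tissue of rice blades after formaldehyde and ClearSee, even with overnight fixation. Your numbers will come from RNA in the frozen halves, which receive neither treatment, and the assay does not depend on the protein glowing. Extract the RNA, remove genomic DNA and include your usual no-template and no-reverse-transcriptase controls. Normalise to the two reference genes and rank the lines by their means across replicate plants.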